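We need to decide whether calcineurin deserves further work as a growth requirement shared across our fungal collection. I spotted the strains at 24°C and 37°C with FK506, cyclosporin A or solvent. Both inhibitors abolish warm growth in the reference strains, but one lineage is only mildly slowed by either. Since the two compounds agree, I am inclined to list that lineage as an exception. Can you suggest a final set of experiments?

Delete calcineurin in the tolerant lineage and test the mutants in liquid as well as on agar before making an exception. Expect a larger defect than the drugs produced. FK506 needs FKBP12 and cyclosporin A needs cyclophilin A, but both must also accumulate inside the cell, and both can fall short together. Your references cannot show how much inhibition occurs in another lineage.

1. Make two independent catalytic subunit deletions in each background being compared. Complement at the native locus if possible, because ectopic rescue can be partial.
2. Plate fivefold series of mutants and parents on solvent, 1 µg/mL FK506 and 100 µg/mL cyclosporin A. Give them 48 hours at 24°C and 37°C.
3. Estimate dependence from the solvent plates. A mutant that is n spots behind its parent is reduced roughly 5^n-fold, so three spots mean about 125-fold. Allow for any deficit already present at 24°C.
4. Set the untreated mutant beside the treated parent. Poorer mutant growth suggests that the drugs left some activity. Extra damage to a mutant from either drug, particularly FK506, suggests another target.
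5. Compare the mutants with each other. Your lineage could be both incompletely inhibited and somewhat less dependent.
6. Give the 37°C plates another 48 hours at 24°C. Spots that recover were arrested, while those that stay blank probably died.
7. Record triplicate shaken growth curves at both temperatures for up to 96 hours. Give this step real weight, since the best-growing mutant on agar may do no better than the others in liquid.

Direct evidence for the gap between drug and deletion is qualitative and narrow. Its cause is unsettled, and one isolate cannot speak for a whole lineage. Drugs may match deletion well in your references. In tolerant isolates, report their effect as a probable lower bound unless off-target toxicity dominates.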